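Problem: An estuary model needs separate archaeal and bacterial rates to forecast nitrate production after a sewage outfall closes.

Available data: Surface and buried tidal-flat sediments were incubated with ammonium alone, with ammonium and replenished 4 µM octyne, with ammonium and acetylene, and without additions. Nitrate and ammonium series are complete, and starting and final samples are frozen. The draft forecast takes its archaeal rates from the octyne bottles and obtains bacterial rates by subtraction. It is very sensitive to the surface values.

Possible fault: The archaeal input may be largely bacterial. Replenished octyne can leave half or more of bacterial activity intact in some sediments, and its effect can vary with depth. The forecast would then apply archaeal kinetics to bacterial nitrification.

1. Test inhibition before anything else. Measure bacterial and archaeal amoA in the frozen samples from every treatment. Bacterial growth accompanying nitrate production under octyne indicates escape, assuming growth requires ammonia oxidation. If fresh sediment is available, try several doses per layer.

2. Examine archaeal growth under acetylene. If it matches the other treatments, it is probably unrelated to nitrification. High abundance alone does not establish activity.

3. Derive rates from nitrate. Sediment releases nitrogen, so ammonium disappearance understates them.

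4. Where bacteria escaped, fit all treatments jointly, one layer at a time. For each group, use r = f × vmax × B × C/(K + C) and dB/dt = Y × r − k × B. B is cell density, C ammonium, vmax maximum rate per cell, K half-saturation, Y yield and k decay. Nitrate production is the sum of the rates.

5. Set the remaining activity f to one without inhibitor and zero with acetylene. Under octyne, keep archaeal f at one and estimate bacterial f for each layer. Allow about three amoA copies per bacterium and one per archaeon. Include ammonium release, assimilation and independent archaeal growth as needed.

6. Use Bayesian fitting with published priors, log-transformed nitrate and gene counts, and extra weight on sparse measurements. Distrust poor fits, and flag parameters that merely return their priors.

7. Integrate each group's uninhibited rate and rerun the forecast with those shares and their uncertainty. Assay comammox separately, or note that the bacterial term may contain them.

Limits: Evidence for this fault is narrow and rests on gene counts and modeling, and its cause is untested. Keep simple subtraction wherever inhibition is validated. Label unverified inputs as octyne-resistant nitrification that may include bacteria.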